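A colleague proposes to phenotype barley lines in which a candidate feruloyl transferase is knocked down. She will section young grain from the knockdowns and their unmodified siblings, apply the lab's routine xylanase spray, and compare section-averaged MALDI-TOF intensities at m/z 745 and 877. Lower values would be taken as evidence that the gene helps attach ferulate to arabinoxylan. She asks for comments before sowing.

The digest could make a real knockdown look normal. In young wheat, xylanase alone gives strong acetylated ions whose M+2 isotopes sit at both chosen masses. Faint peaks attributed to feruloylated oligomers become distinguishable when acetylxylan esterase is added. This holds for one wheat cultivar at minimum, and it is good reason to test barley first.

She should digest consecutive control sections with 4.6 U/mL GH11 xylanase, alone and with Orpinomyces CE6 esterase. If the plain digest shows 42 Da ladders, she should raise the esterase until they are undetectable and see whether 745 and 877 still stand clear of noise. If neither does, they cannot serve as her ferulate readout, and she should use mature grain to investigate whether the esterase strips ferulate.

Full retention of ferulate is not assured, so any genotype difference should be reported as relative. I recommend approval once the control peaks pass this test with enough margin to reveal a decrease. If ladders are present, both genotypes should receive the same combined digest, with xylanase-only sections kept for acetylation.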